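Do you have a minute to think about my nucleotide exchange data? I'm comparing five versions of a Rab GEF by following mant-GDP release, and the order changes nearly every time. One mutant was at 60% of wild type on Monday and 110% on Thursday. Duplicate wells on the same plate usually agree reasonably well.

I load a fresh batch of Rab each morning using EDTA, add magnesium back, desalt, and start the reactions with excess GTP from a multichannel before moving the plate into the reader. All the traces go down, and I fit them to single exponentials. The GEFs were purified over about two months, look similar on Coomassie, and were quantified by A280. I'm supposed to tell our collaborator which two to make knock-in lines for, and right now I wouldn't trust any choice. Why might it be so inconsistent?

I'd first suspect that you're missing the start of the reaction while moving the plate. Fast GEFs can be largely finished by the first read, and the remaining tail still fits an exponential, just unreliably. Duplicates share the delay, so they agree. Compare your first readings with a no-GEF well: if much of the drop has already happened, that's your problem. Lower the GEF until wild type has a half-time of about five minutes, and use the injector or start one column at a time.

Next is the daily Rab loading, since recovery, leftover nucleotide and EDTA carryover can all vary. Load one large batch, desalt into magnesium buffer, measure its concentration and freeze single-use aliquots.

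The GEFs may also be aging differently, which neither Coomassie nor A280 reveals. See whether activity tracks prep date or thaw count, then use fresh aliquots, spun and remeasured. Dilute with 0.1 mg/mL BSA to limit losses to plastic.

For the ranking, run all five together at four concentrations and a fixed temperature, with a no-GEF control and an EDTA well to mark complete release. The slope of observed rate against GEF concentration gives kcat/Km. Repeat on three days, then confirm your two picks with fresh preps made alongside wild type. If the mutants still overlap, they may really be similar. I'd ask your collaborator for two weeks.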